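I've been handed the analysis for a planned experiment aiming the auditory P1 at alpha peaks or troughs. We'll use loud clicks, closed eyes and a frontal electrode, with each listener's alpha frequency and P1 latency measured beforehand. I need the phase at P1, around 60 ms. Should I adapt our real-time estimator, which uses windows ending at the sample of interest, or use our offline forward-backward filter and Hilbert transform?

Differences between listeners are the obvious worry, but individual calibration covers those. What matters more is that one option sees beyond the moment being measured. When an estimate borrows from the future, a large event common to two conditions can make them resemble each other before it has fully arrived.

Here the offline filter blends roughly 200 ms of past and future, taking in the later click response. That is probably why, in this preparation, zero-phase estimates can be opposite at onset yet only about 40° apart at P1, while causal ones stay near 170°. Most of the shift falls on the trough condition. I could end up retuning a trigger that works.

So I'll adapt the real-time estimator, since correct onset phases wouldn't vouch for the offline one, and its collapse wouldn't mean we had missed. I'll take raw windows ending at onset and at P1, and apply the endpoint-corrected Hilbert transform with a causal band-pass from 0.75 to 1.25 times each alpha frequency. I'll score targeting at onset, noting that reusing the trigger's algorithm flatters accuracy. Then I'll report the causal P1 phases, explaining that they largely reflect activity before the click.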